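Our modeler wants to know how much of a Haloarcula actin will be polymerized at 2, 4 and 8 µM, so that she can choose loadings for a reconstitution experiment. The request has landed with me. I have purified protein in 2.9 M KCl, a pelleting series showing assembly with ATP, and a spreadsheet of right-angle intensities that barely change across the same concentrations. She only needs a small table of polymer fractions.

Every entry depends on the critical concentration, Cc, because the ideal polymer fraction at total concentration C is max(0, C − Cc)/C. Entering zeros from that spreadsheet would be unjustified. A haloarchaeal actin may need crowding before its polymer scatters measurably.

I will first see whether 17.6% PEG 8000 brings out a signal from 8 µM protein with 3 mM MgATP. The dose has only one protein behind it, so I need controls lacking PEG, lacking protein and substituting ADP, plus a check for precipitated salt. Once the response is ATP-specific, I will incubate dilutions bracketing the pelleting threshold for three hours at 37 °C. I will read them at 315 nm, confirm the plateau, remove the PEG background and fit intensity to I = b + m·max(0, C − Cc).

Extrapolating pelleted versus total protein to zero pellet gives my PEG-free comparison. I will calculate her table from both apparent thresholds, noting that inactive protein would lower the fractions. She should not take turnover rates from the PEG samples, since bundles can be far more stable than filaments in cells.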